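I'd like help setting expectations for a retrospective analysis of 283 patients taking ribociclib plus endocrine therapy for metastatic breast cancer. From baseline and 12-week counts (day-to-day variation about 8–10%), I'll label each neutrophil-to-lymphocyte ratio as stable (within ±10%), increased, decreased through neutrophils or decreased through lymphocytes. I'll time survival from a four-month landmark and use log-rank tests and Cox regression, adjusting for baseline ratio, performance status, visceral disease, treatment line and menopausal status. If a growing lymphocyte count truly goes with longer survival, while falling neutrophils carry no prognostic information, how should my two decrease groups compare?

The ratio falls when neutrophils drop or lymphocytes rise, so the same decrease can reflect quite different biology. Ribociclib commonly lowers neutrophils substantially through reversible marrow suppression, and it tends to lower lymphocytes somewhat too. Most of your decreases will therefore be neutrophil-driven, while patients whose lymphocytes really rise will form a smaller group.

The ±10% boundary is close to day-to-day variation, so it is fair to wonder whether it could manufacture a survival difference. That would require the noise to track prognosis, or the cutoff to be chosen after looking at outcomes. Yours is fixed in advance, and random fluctuation moves patients across it regardless of how long they will live, which tends to blur real differences. Your two decrease groups also share that boundary and are distinguished by which count moved.

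Under your assumptions, **the lymphocyte-driven group should survive longer than the neutrophil-driven group**. Its Kaplan–Meier curve from the four-month landmark should lie higher, and its adjusted hazard ratio should be below 1 with the neutrophil-driven group as reference. The neutrophil-driven group should look broadly like the stable group, to the extent that their lymphocyte changes are similar.

The size of the gap depends on the strength of the lymphocyte association, and its precision will depend mainly on the number of deaths in the smaller group. Report that direct comparison with its confidence interval alongside the log-rank test.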